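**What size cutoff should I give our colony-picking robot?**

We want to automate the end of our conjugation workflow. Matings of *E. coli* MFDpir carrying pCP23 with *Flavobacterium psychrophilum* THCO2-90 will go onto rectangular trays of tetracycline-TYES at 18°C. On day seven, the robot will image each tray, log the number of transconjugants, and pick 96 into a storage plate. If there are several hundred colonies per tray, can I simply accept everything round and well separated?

**Best answer:** Change the selection before tuning the camera. THCO2-90 can form hundreds of colonies on tetracycline-TYES by days 6–7 even after mating with plasmid-free MFDpir. The robot would log and store those along with any real transconjugants, and a size cutoff does not establish that a colony carries a plasmid.

Gentamicin selection largely prevents that growth and brings up true transconjugants in roughly 3–4 days. Swap the pZXL5 gentamicin marker for the tetQ coding sequence by Gibson assembly, retaining the expression signals, and check the construct by sequencing. Maintain the donor with 100 µg/mL ampicillin and 0.3 mM diaminopimelic acid.

Mate as usual, adding one mating with MFDpir that has no plasmid. Resuspend each in 1 mL TYES and spread at equal density on TYES trays containing 10 µg/mL gentamicin and no diaminopimelic acid. Image after 3–5 days at 18°C, when the control tray should be empty.

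Set the robot to pick from the gentamicin trays, and label clones as transconjugants once plasmid extraction confirms them.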